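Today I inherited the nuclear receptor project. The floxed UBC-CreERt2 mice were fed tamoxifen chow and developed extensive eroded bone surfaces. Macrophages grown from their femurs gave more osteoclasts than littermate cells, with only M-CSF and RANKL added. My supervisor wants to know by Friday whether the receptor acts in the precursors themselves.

I cannot tell from these plates. The cells lived in a mutant mouse, and conditioning there could explain the whole increase. On Friday I can claim only greater osteoclast-forming capacity.

I need donors that never ate tamoxifen. I will split their macrophages between 4-hydroxytamoxifen and vehicle, verify receptor loss, then add RANKL. From the treated-minus-vehicle difference I will subtract the same difference in Cre-negative cells. If the increase returns, an intrinsic role has support. If it is clearly absent, I will look at other cells, remembering that earlier progenitors went untested.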